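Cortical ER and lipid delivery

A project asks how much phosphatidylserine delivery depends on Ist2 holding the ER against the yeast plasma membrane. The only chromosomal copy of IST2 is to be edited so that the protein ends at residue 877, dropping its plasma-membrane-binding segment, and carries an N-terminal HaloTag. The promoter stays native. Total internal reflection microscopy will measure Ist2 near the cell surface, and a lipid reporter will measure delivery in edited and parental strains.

A hasty analysis would credit reduced surface signal and poor delivery to lost tethering, when the cell may simply lack functional Ist2. The long disordered tail seems to need anchoring at both ends. With one end free, Ist2 can mislocalize and appear to aggregate even at native expression, and a microscope that sees only the surface would miss clumps deeper inside.

Build three identically tagged strains: full-length Ist2, the truncation, and the truncation ending in a prenylation anchor. Collect whole-cell confocal stacks with an ER marker and a tricalbin. Contact sites appear as peripheral patches overlapping the tricalbin, while general ER localization includes a nuclear ring. Then assess Osh6 recruitment and the lipid reporter separately.

The substitute anchor restores tethering, so it tests whether the native anchor is specifically needed. If the plain truncation is faint or forms stray puncta across clones, redesign it and draw no conclusion about tethering from its phenotype.

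Results differ between laboratories, and aggregation is inferred from images, so check your own tagged strains first.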